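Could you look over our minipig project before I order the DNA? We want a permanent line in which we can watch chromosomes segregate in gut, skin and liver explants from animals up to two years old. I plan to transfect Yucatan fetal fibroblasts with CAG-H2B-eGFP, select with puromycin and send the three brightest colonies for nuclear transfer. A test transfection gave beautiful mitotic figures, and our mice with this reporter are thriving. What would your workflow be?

I would let the beta-actin gene drive the reporter. In pigs, CAG-H2B-eGFP can be followed by disabling axonal degeneration at three to five months, even when mice, cultures and newborn piglets look fine. Overexpression is the leading suspect, so your brightest colonies may be the riskiest. No safe dose has been established.

1. Cut the ACTB 3′ untranslated region with Cas9, sparing the coding region, stop codon and native polyadenylation signal.
2. Supply a circular donor with an encephalomyocarditis virus IRES and porcine H2B-eGFP between 1 kb homology arms. Leave out the promoter, puromycin marker, extra polyadenylation signal and intact guide site.
3. Sort after about four days, expecting around 2% positives, and expand single cells.
4. With primers outside the arms, confirm both junctions and one unedited allele.
5. Choose heterozygous colonies for even nuclear labeling. They will be about half as bright as CAG cells, which suffices for live chromosome imaging.
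6. Check your three tissues against DAPI in frozen sections.
7. Watch founders and offspring walk until well past five months before expanding. Breed to wild types, since homozygotes are untested.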